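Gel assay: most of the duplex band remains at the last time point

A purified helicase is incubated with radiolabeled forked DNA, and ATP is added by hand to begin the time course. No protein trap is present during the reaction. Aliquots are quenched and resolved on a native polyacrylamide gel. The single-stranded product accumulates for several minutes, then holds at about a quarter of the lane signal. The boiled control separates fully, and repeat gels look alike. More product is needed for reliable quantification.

Try changing which reagent goes in last. In a tube, as in a rapid mixer, letting enzyme sit with DNA before ATP may sacrifice around half the product. Prepare two reactions with identical final compositions. Preincubate one with DNA and start it with ATP. Preincubate the other with ATP and magnesium and start it with DNA. Give both five minutes at assay temperature, and compare their plateaus on one gel. Support for this remedy is limited to a single enzyme. If the plateaus match, look for reannealing, enzyme inactivation or exhausted ATP.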